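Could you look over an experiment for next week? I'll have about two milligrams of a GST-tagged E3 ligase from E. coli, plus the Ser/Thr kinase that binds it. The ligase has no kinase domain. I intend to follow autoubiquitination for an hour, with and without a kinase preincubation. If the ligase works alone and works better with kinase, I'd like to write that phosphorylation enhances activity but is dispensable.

Your design can support "enhances", but "dispensable" needs ligase that you know lacks phosphate. Bacterially produced SINA2, an Arabidopsis E3, is active alone and gains activity with its kinase, exactly the pattern you describe. Yet it is already phosphorylated when purified. Phosphatase takes away much of its activity, and the kinase CDKG1 brings a good part back. Your E3 may or may not share this behavior, and your two conditions would look the same either way.

Here is what I would do.

1. Dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 with 1 mM DTT. Hold back enough for your original comparison.
2. Incubate one aliquot with lambda phosphatase in its reaction buffer at 30 °C for two hours, and another identically without the enzyme. This pair matters most, as it shows how much starting activity depends on phosphate.
3. Remove or inhibit the phosphatase, handling the mock the same way.
4. Give part of the dephosphorylated ligase your kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. For a control, substitute inactive kinase or its tag alone.
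5. Take matched amounts of every sample into an anti-phospho-Ser/Thr blot, an anti-GST blot and your ubiquitination time course. Confirm that the kinase is not picking up ubiquitin, which could pass for extra autoubiquitination.

A drop in both signal and activity that the kinase reverses means phosphorylation supports the ligase's function. To argue that it is essential, you should go on to mutate candidate residues.

Leave "dispensable" out of the draft for now, run the expanded set next week, and measure from the dephosphorylated sample if either its signal or its activity is lower than the mock's.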